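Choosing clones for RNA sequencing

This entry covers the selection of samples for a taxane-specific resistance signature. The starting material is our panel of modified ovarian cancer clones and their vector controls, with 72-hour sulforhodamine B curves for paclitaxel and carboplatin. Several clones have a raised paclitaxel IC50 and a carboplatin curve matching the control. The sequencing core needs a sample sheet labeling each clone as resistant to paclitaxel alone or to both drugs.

The usual approach is to assign labels straight from the existing IC50s, but three days can be too short to reveal carboplatin resistance, probably because doomed cells still stain. Clones resistant to both drugs would then contaminate the taxane-specific group.

1. Mark every early carboplatin negative as unresolved. Neither a paclitaxel shift nor good replication shows that carboplatin had time to act.
2. Retest those clones and their controls at 72 and 120 hours in three independent runs. This step matters most, since a hidden difference can reach tenfold or more.
3. Keep untreated wells growing, fix a plate at dosing, and include lower doses. Crowding distorts the curves, and longer treatment usually lowers the IC50.
4. Calculate IC50(clone)/IC50(control) at each duration, normalizing each line to its own untreated wells, so that late separation becomes visible.
5. Check any late shift against growth from the dosing plate, and confirm it by colony formation, because unequal growth can mimic resistance.
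6. Assign labels only now, with exposure times attached. Masking has limited supporting evidence, so let each clone's retest decide its group.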